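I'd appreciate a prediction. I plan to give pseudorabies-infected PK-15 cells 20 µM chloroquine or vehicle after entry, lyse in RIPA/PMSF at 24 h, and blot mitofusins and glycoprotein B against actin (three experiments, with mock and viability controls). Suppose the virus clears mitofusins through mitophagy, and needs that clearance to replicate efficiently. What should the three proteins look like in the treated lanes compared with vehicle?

I start with what chloroquine should do under the stated mechanism. It raises lysosomal pH and impairs autophagic degradation, so mitofusins destined for mitophagy should accumulate, and RIPA will extract them even from stalled autophagosomes. If the virus needs their clearance, replication should suffer and less glycoprotein B should be made. Adding the drug after entry largely removes an effect on initial uptake as a difference between lanes.

Could chloroquine instead stimulate the proteasome and lower glycoprotein B that way? It would need to destroy a substantial share of an abundantly made membrane protein, and I see little reason to expect that at 20 µM, where its dominant action is on acidic compartments. Extra proteasome activity would also tend to lower mitofusins, opposing their rescue. Some mitofusin can be removed by the proteasome during mitophagy anyway, so I would allow for incomplete recovery, but the premise makes the lysosomal route the important one. Chloroquine can also disturb glycoprotein processing and viral egress, which would probably reinforce a fall in viral spread. That limits proof of mechanism without reversing the prediction.

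I also wonder whether actin really cancels loading differences, since vehicle cultures may suffer more host shutoff and detachment. Actin is abundant and long-lived, so at equal protein loading any shift should be modest unless the monolayer is largely destroyed. The mock and viability controls should reveal that, along with drug toxicity or changes in basal mitofusin turnover.

I therefore expect the chloroquine-treated infected lanes to show stronger mitofusin 1 and 2 bands, recovering partly or largely towards mock levels, weaker glycoprotein B, and essentially unchanged actin compared with infected vehicle lanes. I would quantify the precursor and cleaved glycoprotein B bands together where the antibody detects both. Mock lanes should lack glycoprotein B and show a smaller mitofusin response to the drug.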